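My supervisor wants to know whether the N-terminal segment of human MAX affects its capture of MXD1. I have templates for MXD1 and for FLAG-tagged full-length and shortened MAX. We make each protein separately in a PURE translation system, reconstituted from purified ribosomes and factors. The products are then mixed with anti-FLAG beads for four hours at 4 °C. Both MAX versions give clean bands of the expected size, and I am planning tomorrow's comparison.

Could the shorter bait disappear while the tubes rotate? That can happen in mammalian lysate, where a deletion may expose a degradation signal and ordinary inhibitor cocktails leave the proteasome working. The loss mimics weak binding, which is the reason to add 20 µg/mL MG-132 to every lysate in such comparisons.

Our translation system is assembled from purified parts, though, and contains no proteasome. No cell extract enters at any later step. I will therefore use the standard buffer without MG-132.

I will match the molar amounts of the two MAX proteins and split one MXD1 reaction equally between them and a tube without bait. Because MXD1 is made separately, neither bait can influence how much is produced. After saving inputs, I will bind, wash, elute, and blot as usual. For each tube I will calculate the fraction of MXD1 recovered and subtract the no-bait fraction. Provided the beads capture similar amounts of MAX, I can read a repeatable difference as an effect of the deletion on binding.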